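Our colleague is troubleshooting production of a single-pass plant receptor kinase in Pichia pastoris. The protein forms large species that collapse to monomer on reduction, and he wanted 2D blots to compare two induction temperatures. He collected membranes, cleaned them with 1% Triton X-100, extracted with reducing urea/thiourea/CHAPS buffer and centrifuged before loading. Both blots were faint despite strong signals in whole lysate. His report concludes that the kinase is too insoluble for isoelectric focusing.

That conclusion is premature, because the cleaning step may have created the insolubility. Disulfide-linked aggregates sitting in a membrane can dissolve readily in reducing focusing buffer, yet become larger and resistant after exposure to Triton. His last centrifugation would then remove them. Support for this comes from limited, qualitative work in yeast, so it needs confirming for his kinase.

The essential revision is to begin with fresh membranes and withhold detergent until extraction. The old Triton-treated pellets are still usable for reducing SDS-PAGE. For each gram of wet cells, I suggest the following.

1. Disrupt the cells in 50 mM sodium phosphate (pH 7.2), 5 mM EDTA and 1 mM PMSF. Limit preclearing to 5 minutes at 800 × g so that aggregates stay suspended.
2. Sediment the membranes at 4°C for 45 minutes at 16,000 × g.
3. Leave them unwashed, or resuspend in 1 mL of that buffer and sediment again.
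4. Drain, add roughly 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and agitate at room temperature for an hour. The CHAPS can stay in this mixture, and the DTT must.
5. Centrifuge at 20°C for 45 minutes at 16,000 × g. Focus the supernatant with 0.5% ampholytes, reserving some for the next step.
6. Boil the pellet in 4% SDS with DTT and immunoblot equivalent shares of both fractions. Divide the supernatant signal by the combined signal to obtain recovery.

He should put one portion of the same membranes through his original wash. Lower recovery there would implicate that step. He should also measure recovery at both induction temperatures, since unequal extraction could masquerade as a biological difference. If the kinase dissolves well but the 2D blots remain faint, focusing is the next thing to investigate.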